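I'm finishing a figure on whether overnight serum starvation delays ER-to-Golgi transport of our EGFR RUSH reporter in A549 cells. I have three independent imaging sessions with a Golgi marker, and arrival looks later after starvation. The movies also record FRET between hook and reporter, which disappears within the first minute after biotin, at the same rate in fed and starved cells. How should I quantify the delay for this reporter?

Your FRET signal shows that unhooking is equally fast in both conditions. Starvation can mimic slow export when it delays release, but you have measured that step, and your claim concerns one cargo. RUSH alone will do.

Within the Golgi marker, rescale each cell's intensity from zero at baseline to one at peak. Fit 1 − exp(−kt), allowing a lag if needed, and take ln(2)/k as the half-time. Report the starved-to-fed ratio, with a confidence interval across sessions, as the effect on this reporter's transport.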